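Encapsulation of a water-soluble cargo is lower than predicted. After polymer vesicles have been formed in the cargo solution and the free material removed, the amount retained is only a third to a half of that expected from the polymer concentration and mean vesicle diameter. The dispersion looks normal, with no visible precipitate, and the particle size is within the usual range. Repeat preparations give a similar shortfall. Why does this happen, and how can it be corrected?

Most likely the prediction is too generous. It usually assumes that all the polymer forms single-walled vesicles filled at the external cargo concentration, and a reproducible shortfall of this size is common. The causes to consider, likeliest first, are these.

1. The internal volume is overestimated. Light scattering favours larger particles and includes the corona. Recalculate from a number-based size distribution, subtracting the wall and corona from each radius, and use the polymer concentration measured after purification.
2. Some polymer forms micelles or multilayered vesicles, which enclose little water. Cryo-TEM reveals both. Freeze-thaw cycles and extrusion reduce layering, while persistent micelles may require a shorter hydrophilic block.
3. Cargo is excluded as the vesicles close, especially if it is large. Try longer hydration, or five freeze-thaw cycles if the cargo tolerates them.
4. Cargo leaks during purification, especially if it is small or solvent remains. Use a quick desalting column with osmotically matched buffer.

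Recalculate first, then assay cargo in every fraction of one preparation, lysing the vesicles and using matched standards. An incomplete total suggests adsorption or assay interference. Repurify a portion a few hours later, since newly freed cargo indicates leakage.

If the shortfall persists, raise the cargo concentration for more per vesicle, or the polymer concentration to capture a larger fraction. For weakly basic cargo, pH-gradient loading can do much better.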